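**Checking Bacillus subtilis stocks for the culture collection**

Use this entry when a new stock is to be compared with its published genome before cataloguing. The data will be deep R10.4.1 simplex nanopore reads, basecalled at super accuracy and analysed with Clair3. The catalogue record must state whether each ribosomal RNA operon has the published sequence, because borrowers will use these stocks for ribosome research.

1. **Require read evidence for every operon.** Clair3 generally handles repeats well, but it misses real SNPs in one long, variant-dense E. coli pair, and nobody has established how often others fail. A lack of calls cannot certify an operon.

2. **Mark where unique sequence begins.** Self-align the reference with `nucmer --maxmatch --nosimplify`, run `show-coords -rTH -I 60` and discard self-matches. Neighbouring operons may form one repeated block.

3. **Compare base counts with nearby single-copy DNA.** Mixtures above that background can expose uncalled differences.

4. **Recount with primary alignments extending well into unique flanks.** This is the deciding step, because flanks reveal which operon a read came from and total depth does not.

5. **Follow up other alleles, continuing mixtures or thin anchored coverage.** Try Medaka first, with the model matching the basecaller, because it recovers the E. coli variants. An assembly spanning the operon and both flanks is an alternative.

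6. **Complete the record.** Enter "identical" where ample anchored reads match along the whole operon as uniformly as single-copy reads do. List any established differences, and enter "unresolved" for the remaining operons.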